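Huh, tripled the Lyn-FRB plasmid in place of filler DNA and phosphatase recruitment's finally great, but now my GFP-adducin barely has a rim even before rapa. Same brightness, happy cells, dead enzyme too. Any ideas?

The extra Lyn-FRB is probably displacing adducin, as the anchor alone can reduce a peripheral protein's membrane localization. It's the thing you changed, and seeing this with dead enzyme argues against leaky phosphatase activity. Adducin's basic tail binds acidic lipids and spectrin-actin, so abundant anchor could be crowding it or masking binding sites, though the mechanism is a guess.

I'd try these in order:

1. Titrate the anchor at 0, 1x, 1.5x, 2x and 3x, keeping total DNA constant with filler. Include 3x without any phosphatase, since rim loss there would pin it on the anchor. Compare raw membrane to cytosol ratios, because normalizing to the pre-rapamycin signal hides the loss.

2. At the intermediate doses, also try halving the phosphatase plasmid. Your earlier recruitment may have looked poor because enzyme outnumbered anchor, leaving the surplus in the cytosol.

3. Check depletion with PLCδ1 PH-GFP in parallel wells. Modest recruitment can be plenty for an enzyme, so your original dose may already have worked.

4. If no dose gives both a rim and depletion, try a differently targeted anchor, such as FRB with the H-Ras tail, and recheck both. I'd avoid the polybasic K-Ras tail, which could compete for acidic lipids.

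5. If adducin barely responds, it may just have little rim left to lose. Check without the anchor by expressing active or inactive 5-phosphatase IV overnight, though prolonged depletion can act indirectly.

If your anchor is fluorescent, look through today's images first, as cells with the least should have the best rims. Keep the lowest dose that releases the PH probe while leaving adducin's baseline like that of cells without anchor.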